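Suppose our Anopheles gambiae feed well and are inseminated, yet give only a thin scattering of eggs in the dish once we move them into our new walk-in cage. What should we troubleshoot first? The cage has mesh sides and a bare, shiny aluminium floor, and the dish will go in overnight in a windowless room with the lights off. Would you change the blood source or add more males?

Look at the floor before doing either. In cages like yours, females often leave eggs there when the dish is unlit, so a poor harvest need not mean poor production. Changing the blood or adding males would not recover those eggs.

Wash the floor, collect as normal for a couple of nights, and go over it with a torch each morning. If there is next to nothing, leave the lighting alone and investigate other causes.

If you find plenty, train a weak lamp on the dish for the whole night, which probably concentrates laying there. Try it just bright enough to show up the dish. This is a usable way to collect routinely, though you'll need your own counts to say what it gains you. Run it every other night, leaving the dish in place and washing the floor before each collection, and compare dish eggs as a percentage of dish and floor eggs together.

If lit nights come out ahead, make the lamp part of every collection.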